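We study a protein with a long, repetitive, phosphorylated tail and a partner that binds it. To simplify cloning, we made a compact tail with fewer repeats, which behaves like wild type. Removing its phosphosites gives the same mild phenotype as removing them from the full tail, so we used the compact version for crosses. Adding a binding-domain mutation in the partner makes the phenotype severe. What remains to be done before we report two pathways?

Test the double mutant with the full tail. Shortening is a third mutation that can turn epistasis into strong synergy, and both your controls can miss it because neither includes the mutant partner.

With every repeat substituted at the endogenous locus, measure wild type, both singles and the double at each length, in replicate. For single-mutant frequencies a and b with negligible background, independence predicts a + b − ab and epistasis about max(a, b). Assign pathways from the native-length result, where epistasis would support a shared one. How often length changes the answer is unknown, so check directly.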